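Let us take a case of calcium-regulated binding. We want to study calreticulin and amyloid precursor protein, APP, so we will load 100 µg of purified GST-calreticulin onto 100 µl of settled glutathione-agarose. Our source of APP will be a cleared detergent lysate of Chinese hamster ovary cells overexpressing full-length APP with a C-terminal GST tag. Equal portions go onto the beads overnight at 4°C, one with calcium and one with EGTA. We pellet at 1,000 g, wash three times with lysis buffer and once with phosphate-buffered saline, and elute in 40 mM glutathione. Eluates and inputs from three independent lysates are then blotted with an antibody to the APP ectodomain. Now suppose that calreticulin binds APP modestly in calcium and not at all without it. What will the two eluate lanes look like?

Imagine that the inputs match, the bait loads well and all three lysates agree, yet you conclude that calcium makes no difference. That could happen if APP reached the eluate without binding calreticulin, and your construct provides such a route. Its GST tag binds glutathione-agarose directly.

For that route to be negligible, the bait would have to occupy nearly all the sites. Typical resin binds roughly 5–10 mg of GST protein per ml, so your 100 µl has room for about 500–1,000 µg. Even allowing for lower capacity with a larger fusion, 100 µg of bait leaves much of it free. Overnight incubation gives APP-GST plenty of time to bind, with calcium or EGTA alike. It will stay through the washes, elute with glutathione and react with your ectodomain antibody. Direct capture should be efficient, whereas a modest calreticulin interaction would recover only a small fraction of the APP.

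The calcium-free washes could also release some of the truly calcium-dependent complex, particularly the final one in phosphate-buffered saline. That would shrink the real difference further, although it is secondary to capture through the tag.

Expect both eluate lanes to show strong full-length APP-GST bands of about equal intensity, at roughly 130–160 kDa and possibly as a doublet of immature and mature forms. Any extra APP in the calcium lane will probably be lost against that background, and the EGTA lane will not be blank. The result would misleadingly suggest calcium-independent binding.

Use untagged APP, or APP with a tag such as Flag, and keep calcium or EGTA in the respective Tris- or HEPES-based washes. Include resin-only and GST-only controls. With your present lysate, resin alone should pull down about as much APP as the calreticulin beads do, which would quickly confirm the problem.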